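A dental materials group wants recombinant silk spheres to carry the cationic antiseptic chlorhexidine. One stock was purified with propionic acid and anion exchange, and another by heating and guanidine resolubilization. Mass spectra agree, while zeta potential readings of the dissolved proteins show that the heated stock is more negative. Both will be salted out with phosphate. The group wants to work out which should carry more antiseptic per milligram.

The usual argument picks the more negative solution, but it assumes that assembly preserves the charge ranking.

Start from what generates the reading. Zeta potential reflects the charge at the boundary of whatever moves in the electric field. Salting-out creates a new boundary by burying some residues and exposing others. Purification can alter folding, which may change that packing without changing protein mass. Thus, less negative acid-extracted silk can become spheres roughly twice as negative. Since the drug meets spheres, their charge is the relevant predictor.

Accordingly, mix each stock with ten volumes of 2 M potassium phosphate at pH 8, wash, and measure zeta potential in 10 mM NaCl. Incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml drug. Conservation of mass gives:

Loading = (starting concentration − supernatant concentration) × volume / sphere mass.

Extra surface area should also help a neutral compound, so run one alongside. A gain for chlorhexidine alone suggests electrostatics. Let measured loading decide, because the acid route's advantage rests on preliminary evidence from one silk with doxorubicin.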